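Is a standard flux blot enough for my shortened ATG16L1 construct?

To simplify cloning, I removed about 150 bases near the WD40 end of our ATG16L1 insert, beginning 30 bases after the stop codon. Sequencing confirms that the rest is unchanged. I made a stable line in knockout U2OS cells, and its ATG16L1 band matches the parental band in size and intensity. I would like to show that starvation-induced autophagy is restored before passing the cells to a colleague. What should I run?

Run the standard starvation flux blot at one time point, and interpret it as you normally would.

Deletions at that end of ATG16L1 cause trouble when they remove part of the protein. Taking out a single WD40 repeat disrupts the propeller, leaves almost no LC3 lipidation, and can stop FIP200 from binding a site that is still there. Taking off the entire domain does less damage, but can postpone the response by hours and reduce resting turnover, which one stimulated sample may conceal. Support for this is limited and labs have had mixed results, so anyone using such truncations should measure timing and basal degradation in their own cells.

Your deletion begins after the stop codon. All seven repeats are encoded, and the protein is unchanged. An untranslated deletion could alter expression, but your blot has already addressed that. You can proceed as follows.

1. Seed parental, knockout and rescued cells so that they reach similar, subconfluent densities.
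2. Give each line four treatments for two hours: complete medium, complete medium with 100 nM bafilomycin, starvation medium, and starvation medium with 100 nM bafilomycin. Keep the solvent concentration equal throughout.
3. Harvest the wells together, load equal amounts of protein, and probe for LC3, ATG16L1 and a loading control. Use unsaturated exposures.
4. Divide each LC3-II signal by its loading control. For each medium, subtract the value without bafilomycin from the value with it to obtain flux.
5. Perform three independent repeats, and compare the rescue with parental cells on the same membrane.

The knockout should show essentially no LC3-II. If starvation raises flux in the rescue about as much as in parental cells, the rescue works and you can hand it over. This construct gives you no reason to add binding assays or a long time course.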